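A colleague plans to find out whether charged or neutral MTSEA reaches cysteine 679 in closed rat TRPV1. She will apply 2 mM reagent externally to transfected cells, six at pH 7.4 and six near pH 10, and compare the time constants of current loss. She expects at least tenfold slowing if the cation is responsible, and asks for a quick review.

That criterion would reject the right answer. Modification here follows the cation, yet this pH change only halves the rate, probably because the reaction is close to saturation. First compare fresh 2 and 0.1 mM MTSEA at pH 7.4. If the time constant τ lengthens about twentyfold, use proportional scaling within those conditions. If it lengthens far less, try fitting τ against inverse active concentration with a free intercept. Keep that line if it predicts a third concentration, and otherwise move the pH comparison to concentrations where rate falls in step with dilution.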